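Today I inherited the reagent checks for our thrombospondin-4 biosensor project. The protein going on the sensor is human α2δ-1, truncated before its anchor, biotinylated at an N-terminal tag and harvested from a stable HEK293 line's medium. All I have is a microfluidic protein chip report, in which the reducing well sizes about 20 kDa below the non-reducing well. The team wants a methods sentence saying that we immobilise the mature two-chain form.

What would make that sentence true? Reduction would have to detach δ from most molecules. The chip only tells me how fast SDS-coated protein moves through a polymer. Ordinarily an opened-up single chain moves more slowly, so I see the appeal of the two-chain reading. But secreted, truncated α2δ-1 can look about 20 kDa lighter with its backbone intact. Swapping a slab gel for a chip doesn't remove that ambiguity.

I'll start with a prediction. If δ really leaves, the large species must lose around 11 kDa of polypeptide and whatever sugars are attached to it.

Then I have to follow δ itself. Streptavidin detection would be convenient, but the biotin sits at the end that stays behind in either case. I'll order a δ-specific antibody and blot the protein with and without DTT. If the large reduced band still reacts, it contains uncut chains. I'll keep everything down to about 10 kDa on the gel, since free δ should fall somewhere near 25 kDa or a little below without a tag. A trace there under an intense upper band would point to a small cleaved population.

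I also want this very lot weighed. One portion gets 10 mM DTT overnight at 4 °C and another gets buffer. After desalting, both go into sinapinic acid for linear-mode MALDI-TOF. I'll judge one spectrum against the other, as glycosylation spoils any comparison with the calculated mass. Practically identical masses would support one chain.

Cold reduction could miss a buried disulphide, so a mismatch with the blot means repeating it on denatured protein. Even with agreement, I won't quote a percentage.

Today I'll send the team both chip sizes and say that the lot is untested but likely to be mainly uncleaved. Such preparations still bind thrombospondin-4, so the sensor work can continue, though they may not regulate channels as the mature subunit does.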